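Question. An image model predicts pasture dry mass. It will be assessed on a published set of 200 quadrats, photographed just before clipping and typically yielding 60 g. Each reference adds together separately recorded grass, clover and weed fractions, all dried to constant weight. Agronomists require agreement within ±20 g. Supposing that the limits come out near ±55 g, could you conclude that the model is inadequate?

Model answer. Leftover moisture is the familiar objection to herbage references, but drying to constant weight disposes of it. The less obvious weakness is that each reference combines several transcribed numbers. However careful the measurement, one misplaced decimal enters the total at full size, and statistics based on squared differences can be governed by one or two such cases.

Suppose that two grass fractions of 30.0 g were entered as 300 g. A model with a true residual standard deviation of 8 g would show about sqrt(8² + 2 × 270²/200), or 28 g. Acceptable limits of ±16 g would become ±55 g, with a slight apparent underestimate. This is only a possibility for these quadrats, but the result alone cannot exclude it.

The published references must be checked before the model is condemned. Working blind to predictions, flag yields implausible for the quadrat's area, fractions far outside their usual range, and totals that disagree with their parts. Consult the photographs and any weighing sheets. Correct only demonstrable mistakes, keep lush quadrats that are real, omit irreparable ones, and rebuild the totals. Report mean absolute error and limits for the same predictions under both label versions, with counts of corrections and omissions. The model fails the requirement if its limits still exceed ±20 g against the audited values.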